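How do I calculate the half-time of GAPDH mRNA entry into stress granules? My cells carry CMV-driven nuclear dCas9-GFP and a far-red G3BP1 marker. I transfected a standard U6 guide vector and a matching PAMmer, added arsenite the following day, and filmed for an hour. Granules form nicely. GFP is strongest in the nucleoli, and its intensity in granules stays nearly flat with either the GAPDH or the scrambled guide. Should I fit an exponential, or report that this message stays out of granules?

Reporting exclusion would turn a probable labeling failure into biology, and a fit would describe background. Your targeting guide looks like the control, and bright nucleoli suggest unloaded dCas9. A lone U6 cassette may not keep up with CMV-driven protein, even for GAPDH.

Rebuild the vector with three to six full copies of the U6 promoter, spacer, scaffold and terminator, plus a transfection marker. Join them through unique Gibson linkers, use a recombination-deficient host and check that all copies survive. If you can, also make dCas9 doxycycline-inducible and choose a dose that leaves guide-free cytoplasm dark.

About 24 hours after delivering plasmid and PAMmer, measure roughly 100 unstressed, marker-positive cells. Divide mean cytoplasmic by mean nuclear intensity, subtracting background from each. The ratio should increase across one, three and six copies and beat scrambled controls of equal copy number. Run that series, because the evidence comes mostly from U2OS cells. Confirm the label by smFISH and check that GAPDH RNA and protein are unaltered. Then repeat the movie and fit your half-time.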